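A microscopist who equates spots with particles can underestimate how much silica a cell contains. Neighbouring nanoparticles blur together, and without serum they can form masses that no software can split, even though the starting suspension looked well dispersed. In general, being single under one condition does not guarantee being single when measured.

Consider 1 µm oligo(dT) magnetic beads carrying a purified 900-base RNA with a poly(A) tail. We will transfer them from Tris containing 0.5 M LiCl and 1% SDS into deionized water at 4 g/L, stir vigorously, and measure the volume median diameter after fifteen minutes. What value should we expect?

The surroundings change before an instrument sizes whole objects. Should units join in the meantime, it will report the dimensions of their groups. Beads leaving their buffer resemble silica deprived of serum, and a high reading could be mistaken for oversized beads.

The analogy cannot supply the number, and salt screening wrongly predicts better dispersion. In fact, expect about 6 µm in water, mostly developing within five minutes, against about 1.1 µm in the original buffer. Probably RNA bridges the beads and SDS protects them.

Water is therefore no single-bead reference. To obtain one, keep the beads in the buffer, probe-sonicate for a minute at roughly 50 kW/m³, measure promptly, and verify by microscopy.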